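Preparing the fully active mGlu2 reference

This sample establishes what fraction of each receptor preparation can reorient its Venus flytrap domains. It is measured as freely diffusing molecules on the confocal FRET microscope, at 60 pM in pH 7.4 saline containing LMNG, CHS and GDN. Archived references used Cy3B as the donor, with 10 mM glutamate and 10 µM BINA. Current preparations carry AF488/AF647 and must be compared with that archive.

1. Use 1 µM BINA with 10 mM glutamate for all AF488 samples. The archived dose adds fluorescent background at 488 nm, whereas 1 µM leaves bursts distinct and still supports full reorientation.

2. Pipette the usual volume from a tenfold weaker stock, so that solvent content stays unchanged.

3. Measure protein-free buffer with and without BINA at working power, because the effect has only been described qualitatively. Require a background well below the reciprocal of the maximum interphoton time, or roughly 6 kHz for 0.16 ms.

4. Subtract background rate × burst duration from each burst, separately by channel and condition. Otherwise, extra donor counts depress FRET and inflate stoichiometry. This does not replace step 1, since obscured bursts stay lost.

5. Verify that 1 and 10 µM give equal active fractions on the Cy3B reorientation sensor, and repeat this for any new detergent, agonist or variant. Avoid closure sensors, which glutamate alone nearly saturates.

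6. Compare state populations with the archive and log both doses, because efficiencies differ between dye pairs.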